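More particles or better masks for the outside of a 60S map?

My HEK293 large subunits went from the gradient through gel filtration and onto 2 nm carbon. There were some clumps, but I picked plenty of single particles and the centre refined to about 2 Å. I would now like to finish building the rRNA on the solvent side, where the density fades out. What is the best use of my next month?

The usual move is focused classification, which assumes flexibility but cannot repair particles damaged before freezing. Your column removed the sucrose, and that can cause both clumping and frayed outer rRNA, even with carbon and such a good centre.

Spend the month on new grids. Omit gel filtration, hold sucrose near 12% in the concentrator, and plunge at around 1.2%, bracketing that value because the optimum is uncertain. View equal-sized particle sets from both preparations at 6 Å. If the solvent side fills in, the earlier loss was probably artefactual.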